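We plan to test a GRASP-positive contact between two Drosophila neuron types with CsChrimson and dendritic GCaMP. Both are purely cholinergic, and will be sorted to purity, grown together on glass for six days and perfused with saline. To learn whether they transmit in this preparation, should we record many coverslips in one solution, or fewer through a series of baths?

Testing an anatomical contact by its calcium response can give a false negative when other cells suppress the target. In a live fly, inhibition can conceal the entire response, so silent dendrites need retesting after 15 minutes in 150-300 µM picrotoxin with 50 µM CGP54626, controlling for spontaneous activity.

That concealment requires a source of inhibitory transmitter, however. Your coverslips carry only two cholinergic populations, with no GABAergic or glutamatergic neurons, so there is no such circuit to switch off. Go with many coverslips in ordinary saline. Image the dendrites at the contacts, and compare stimulus-locked signals with your usual no-retinal controls.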